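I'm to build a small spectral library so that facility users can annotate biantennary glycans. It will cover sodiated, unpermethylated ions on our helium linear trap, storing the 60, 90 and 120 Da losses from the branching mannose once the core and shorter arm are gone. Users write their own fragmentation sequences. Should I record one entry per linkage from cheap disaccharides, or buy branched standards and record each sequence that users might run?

One entry per linkage presumes that everyone's ion behaves the same regardless of how they arrived at it. If origin matters, a library built from one source passes its bias to every user who takes another route, and the poor matches get blamed on their samples.

For 1→6, origin does matter, although I know of no explanation. Disaccharides should give about 5:3.5:1, which suits users who remove the core last. Those who remove the 3-arm last get about 4:6:1. Fitted with my cheap entries, their pure glycans would acquire a fictitious 1→3 component worth around 30% of the cross-ring signal.

I'll buy the branched standards, which also lets me test these thinly supported ratios on our trap. The library will hold two 1→6 entries, labelled by last cleavage. Its 1→3 entry will demand a 90 Da loss at least five times each other loss, so merely being tallest won't qualify. Users will confirm a longer 6-arm by rerunning the intact glycan in reverse order, which should move their match to the other 1→6 entry.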